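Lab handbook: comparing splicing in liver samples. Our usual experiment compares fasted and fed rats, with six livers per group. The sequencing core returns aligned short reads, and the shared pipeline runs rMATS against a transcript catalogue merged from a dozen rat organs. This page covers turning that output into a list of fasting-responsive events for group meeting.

1. Rerun the same alignments using only isoforms supported in either group. rMATS builds events from the catalogue, so unexpressed isoforms can add many significant calls.
2. Flag the extra calls without deleting them, because they can include both real events and absent structures.
3. Verify each event's two paths separately, using liver long reads or split reads at every defining junction, pooled across groups. Even strict P cutoffs pass some nonexistent events.
4. Confirm important hits by RT-PCR, because this screen has not been validated.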